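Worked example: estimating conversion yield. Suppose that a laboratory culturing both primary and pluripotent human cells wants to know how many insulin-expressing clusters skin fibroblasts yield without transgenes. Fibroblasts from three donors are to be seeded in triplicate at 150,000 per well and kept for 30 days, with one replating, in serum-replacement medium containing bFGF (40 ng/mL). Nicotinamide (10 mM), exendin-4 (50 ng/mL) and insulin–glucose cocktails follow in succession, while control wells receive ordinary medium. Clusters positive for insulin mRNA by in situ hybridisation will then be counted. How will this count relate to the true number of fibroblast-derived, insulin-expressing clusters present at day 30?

Stray pluripotent cells could grow in this medium and later express insulin. However, that would require an actual handling error, repeated or shared across three donors' cultures to mimic a consistent yield, and compact stem-cell colonies would probably be noticed among the fibroblasts early on. Sharing a laboratory gives little reason to expect this with routine separate handling. The insulin supplement will not inflate the count either, because hybridisation detects the cells' own mRNA rather than absorbed protein. The count should therefore approximate the true number of fibroblast-derived, insulin-expressing clusters at day 30, within ordinary detection and counting error.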